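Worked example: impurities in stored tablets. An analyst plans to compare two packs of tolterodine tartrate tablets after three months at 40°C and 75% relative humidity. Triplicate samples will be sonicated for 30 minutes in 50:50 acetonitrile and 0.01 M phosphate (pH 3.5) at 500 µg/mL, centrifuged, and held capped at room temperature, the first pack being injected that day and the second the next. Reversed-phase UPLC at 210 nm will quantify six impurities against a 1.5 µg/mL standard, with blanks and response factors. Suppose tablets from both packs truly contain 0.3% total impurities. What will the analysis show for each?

Both packs will show about 0.3% total impurities, with no meaningful difference beyond the scatter of the triplicates.

At a drug concentration of 500 µg/mL, 0.3% corresponds to 1.5 µg/mL of impurities in total. After correction with the response factors, the six peak areas should therefore add up to approximately the area of the 1.5 µg/mL standard. The individual peaks will be smaller, and their proportions need not be identical in the two packs. The blanks identify any peaks contributed by the diluent or the system.

The second pack's solutions wait a day longer, so degradation in the vial could in principle be mistaken for a difference between packs. To add even 0.03 percentage points, however, about 0.03% of the drug would have to decompose overnight under very mild conditions. Tolterodine has no ester, amide or similarly hydrolysable group. At pH 3.5, its tertiary amine is protonated and its phenol is un-ionised, which makes both relatively resistant to oxidation. Closely related impurities are also unlikely to change appreciably in a day at room temperature, particularly as a small fractional loss would barely move their total. Capping limits evaporation of the acetonitrile.

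The extra day should thus have a negligible effect, and the analyst will correctly find the same total impurity level in both packs after storage.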